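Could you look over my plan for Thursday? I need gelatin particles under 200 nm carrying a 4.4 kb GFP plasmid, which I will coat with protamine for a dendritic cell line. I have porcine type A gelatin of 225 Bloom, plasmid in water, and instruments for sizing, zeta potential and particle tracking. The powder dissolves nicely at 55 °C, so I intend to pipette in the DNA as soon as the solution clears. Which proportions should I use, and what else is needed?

Cool the gelatin to 37 °C before any plasmid touches it. Going straight from the hot bath is convenient, but you can expect a very uneven population with at least double the diameter. The reason may be that gelatin loses the helices needed for tight packing above about 40 °C, though that remains a hypothesis.

1. Dissolve the powder at 55 °C in purified water at about pH 6. You do not need salt.
2. Dilute your plasmid to 100 µg/mL. Multiply this by each desired mass ratio to get the gelatin concentration. Stocks of 2, 3, 5, 7 and 10 mg/mL give 20:1, 30:1, 50:1, 70:1 and 100:1.
3. Move everything to a 37 °C bath, and wait until a thermometer in a spare gelatin tube confirms the temperature.
4. Pipette 500 µL of DNA into 500 µL of gelatin and vortex on the highest setting for one minute.
5. Record diameter, polydispersity index and zeta potential. Keep a slightly negative or slightly positive formulation measuring 150–200 nm with an index close to 0.2. Neutral mixtures can form micron-sized clumps, so do not split the difference between two good ratios.
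6. Before coating, hold the finished particles at 55 °C for 30 minutes and at 0 °C for 5 minutes, for four cycles in all. At this stage heat stabilizes them, sparing you a crosslinker that could react with your plasmid.
7. Use particle tracking to count them before and after four hours in medium at 37 °C, with an uncycled control. Expect better retention with cycling, but allow for losing more than half.

The evidence behind these settings is narrow. The edge of 37 °C over room temperature is uncertain, and cycling has support only at 30:1. With your gelatin, confirm the chosen ratio at 23, 37 and 55 °C, and include both cycled and uncycled coated particles in your first transfection.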